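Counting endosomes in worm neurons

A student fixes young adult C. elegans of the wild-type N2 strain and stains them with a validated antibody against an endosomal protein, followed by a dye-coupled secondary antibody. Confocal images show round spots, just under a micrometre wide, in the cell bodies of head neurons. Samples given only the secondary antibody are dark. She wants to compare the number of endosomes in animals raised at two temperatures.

The usual approach is to count spots as organelles, which can mislead when a fluorescent tag clusters by itself. Unfused mNeonGreen forms largely immobile foci in worm neuronal cell bodies, even from a single copy. Its fusions therefore need a tag-only control and a swap to monomeric EYFP, which stays diffuse, since lowering expression or moving the tag may preserve the foci. These N2 animals, however, express no fluorescent protein, so that cause is absent. The student should count the stained spots blind, using one threshold, and compare per-animal means between temperatures.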